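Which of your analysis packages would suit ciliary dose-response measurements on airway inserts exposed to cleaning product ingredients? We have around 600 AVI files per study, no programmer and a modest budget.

I don't sell any packages, but my first choice for you would be Sisson-Ammons Video Analysis (SAVA), if the quote fits your budget. It is well established for airway cultures, needs no programming and reports both beat frequency and active area. You need both, because cleaning ingredients can stop many cilia while the survivors beat normally. It is built around its own acquisition system, so confirm that it can import and batch process your AVI files before buying.

If cost rules it out, try Cilialyzer, which is free and has a graphical interface, although its focus on clinical samples may mean considerable handling for 600 files. Fiji with a commissioned batch macro is better if you will repeat the same study often and can pay for a few days of an imaging specialist's time. Compressed AVIs may need converting first.

Trial your choice on about 20 videos spanning healthy, damaged and motionless cultures. The motionless ones should give almost zero active area, and several frequencies should match slow-motion manual counts. Check the frame rate too, as AVI headers sometimes store playback speed.

Tissue largely killed by surfactants can still give plausible frequency and active area readings, since both come from the same pixel fluctuations. Check the filmed inserts with a viability assay, backed by LDH or resistance, and report destroyed ones as cytotoxic, leaving them out of both fits.

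Then lock the settings, average fields within each insert and fit four-parameter curves in GraphPad Prism. Putting ingredient, dose, insert and field in every filename will save hours of sorting.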